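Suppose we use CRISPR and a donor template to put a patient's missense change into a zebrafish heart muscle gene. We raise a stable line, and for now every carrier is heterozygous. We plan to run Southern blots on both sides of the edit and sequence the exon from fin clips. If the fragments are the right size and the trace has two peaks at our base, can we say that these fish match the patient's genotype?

Think about where the normal peak comes from. The unedited chromosome supplies it, so you will see it whatever else the edited chromosome holds. And your blots describe only the neighborhood of the edit.

In mice targeted through ES cells, a knock-in can pass both checks while a tandem duplication, tens of kilobases long, keeps a normal copy beside the mutant one. Nobody has established how often that happens with CRISPR or in fish, but counting copies is cheap, so we count.

Take DNA from carriers of the stable line and from wild-type siblings. Run digital PCR on the mutated exon, detecting both versions, alongside a reference on another autosome. Divide target by reference for each fish. Now divide the carrier's value by the wild-type value, and multiply by two.

A clean carrier has two copies, one normal and one mutant. A retained normal copy makes three, with normal outnumbering mutant two to one. So if you get two, start your heart experiments. If you get three, and fresh DNA agrees, switch to another founder's line and count again.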